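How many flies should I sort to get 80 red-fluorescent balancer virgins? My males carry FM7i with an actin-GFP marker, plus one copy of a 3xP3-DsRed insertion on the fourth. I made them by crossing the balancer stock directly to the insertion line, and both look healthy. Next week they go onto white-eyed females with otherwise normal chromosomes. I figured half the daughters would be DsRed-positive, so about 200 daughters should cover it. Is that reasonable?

Best answer: Yes, that is a sensible number.

Whenever an X balancer meets a fourth-chromosome marker, I look at exactly which balancer it is. The Tubby-marked FM7-A is an X;4 translocation, with its rDNA and essential X tip attached to an unmarked fourth. Its males must keep that chromosome, so they cannot be homozygous for a marked fourth, and their marked daughters can fall well short of half.

You have FM7i, crossed straight from its own stock. The evidence about FM7-A does not implicate other FM7 balancers, so use the usual Punnett square.

Every regular daughter gets FM7i from her father, and half get his DsRed fourth. You would need 80/0.5 = 160 daughters on average. Sorting 200 should give around 100 positives, with a binomial standard deviation of about seven, which leaves a comfortable margin. Just count only the females you collect early enough to be virgins toward those 200. Go ahead and set up the cross as planned.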